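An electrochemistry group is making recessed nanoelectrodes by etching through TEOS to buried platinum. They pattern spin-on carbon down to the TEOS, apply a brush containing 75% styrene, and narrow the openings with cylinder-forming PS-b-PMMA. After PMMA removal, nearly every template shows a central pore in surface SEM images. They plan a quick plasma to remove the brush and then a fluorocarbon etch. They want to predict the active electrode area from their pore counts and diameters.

**Question 1. Can they multiply the pore count by the area of one pore?**

That works only if the pores reach platinum, and the planned etch may leave them blocked. A styrene-rich brush can give PS-wetting carbon walls while the TEOS floor remains PMMA-wetting. Although this sounds helpful for anchoring a PMMA cylinder, the floor recruits a PMMA layer of its own. The PS joined to that layer accumulates overhead and separates it from the cylinder. An apparently open pore can thus end on tens of nanometers of polymer, which neither acetic acid nor a brush-length plasma will clear.

**Question 2. What should they establish before etching?**

They should make flat samples of carbon and TEOS, with and without brush, and coat them with lamellar PS-b-PMMA at 1.25 times its natural period. After annealing, optical microscopy shows islands on PS-wetting surfaces and holes on PMMA-wetting ones, provided PS occupies the free surface. Because that surface nears neutrality when hot, bare oxide serves as the PMMA-wetting standard.

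PS preference on brushed carbon combined with PMMA preference on brushed TEOS predicts a thick plug. The prediction has not been established for PMMA-wetting walls. They should then measure the remaining polymer by TEM of a sectioned pore, using their own geometry, fill, and grafting conditions.

**Question 3. How do they reach a defensible area?**

They should apply directional oxygen plasma for t = h/r plus overetch, where h is the residue thickness and r is the rate inside the pore, after checking that sufficient mask will survive. Retuning the floor toward neutral or PS wetting might reduce h, but this has only been simulated and would need another section.

Next they etch the oxide, strip the mask, and confirm that the holes reach platinum. The geometric area is Nπd²/4, where N counts the open oxide holes and d is their bottom diameter.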